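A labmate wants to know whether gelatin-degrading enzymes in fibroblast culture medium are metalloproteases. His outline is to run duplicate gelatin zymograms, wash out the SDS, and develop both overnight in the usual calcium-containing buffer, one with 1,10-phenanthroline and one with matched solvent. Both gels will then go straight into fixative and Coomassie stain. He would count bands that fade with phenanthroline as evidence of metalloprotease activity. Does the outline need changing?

The outline is sound. The choice of chelator deserves a second look when someone removes an enzyme's metals and later needs the activity back. The isolated peptidase domain of the collagenase ColT, for instance, can be revived by zinc plus calcium after a night in EDTA, but not after a night in phenanthroline. Experience with this varies among labs, which is why a restoration experiment should begin by checking both compounds.

These gels go directly from development into fixative. Nothing in them will be asked to work again, so it makes no difference whether the inhibition could be undone. Permanent damage to an active site would suppress a band, and so would phenanthroline lingering in the gel and holding on to zinc. Either outcome reveals the sensitivity he is looking for.

The solvent-matched gel supplies the right comparison, and an extra EDTA gel or a metal rescue is unnecessary for this question. He should load equal amounts, develop and stain the gels identically, and go ahead with phenanthroline.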